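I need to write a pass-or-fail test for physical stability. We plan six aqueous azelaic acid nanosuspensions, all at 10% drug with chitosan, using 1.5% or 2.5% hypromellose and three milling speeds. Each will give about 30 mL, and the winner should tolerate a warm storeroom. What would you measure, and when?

Be careful about letting one overall verdict cover things that can behave differently. The steady ones mute the one that moves. When people watch a rubber hand being stroked beside their own, a wrong-sided hand weakens their sense of owning it, yet they still feel touch on both. Averaging the two ratings can bury the effect.

In your vials, the main nanoparticle population can stay steady while a small fraction grows into needles. A test built on Z-average, polydispersity, zeta potential and redispersibility could pass such a batch, probably because the needles escape sampling in light scattering and the other tests address aggregation and caking. It could even favour the worst, since the most finely milled material tends to be most vulnerable, especially when warm.

Give crystal growth its own score, and let it decide first. Inspect fresh, redispersed, undiluted samples under an optical microscope at 200× and 500×. Record any batch with needles longer than 2 µm as an initial failure. Seal the remainder, hold them at room temperature and 40 °C for ten days, and inspect again. Compare sizes only among those still free of needles. If all six fail, try gentler milling and hypromellose near 3%.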